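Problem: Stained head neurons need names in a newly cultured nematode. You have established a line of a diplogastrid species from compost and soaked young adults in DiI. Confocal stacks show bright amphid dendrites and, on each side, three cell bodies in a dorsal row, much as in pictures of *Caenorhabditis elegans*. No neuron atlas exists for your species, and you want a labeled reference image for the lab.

Do not name the cells from the row alone. Dye uptake can be lost in one neuron and gained in a neighbor while the overall pattern survives. From front to back, the row is ASK, ADL, ASI in *C. elegans*, but most likely ADF, ASK, ADL in *Pristionchus pacificus*. Transferring names between those two species gets all three wrong, and your species may match neither.

1. Give the cells neutral numbers. Record their positions on both sides of several animals of one stage. Keep dauers separate, because their uptake can differ.
2. Trace each axon. This is the step that matters most. Look for the one that bypasses the amphid commissure, enters the nerve ring laterally and branches dorsally and ventrally. Its cell is your best ADL candidate.
3. Propose names for the neighbors from that anchor. ADL in the middle fits the *C. elegans* arrangement, while ADL at the rear fits *P. pacificus*.
4. Stain with DiO and score it as a separate marker. In the *P. pacificus* amphid, it fills only ADL and the more ventral ASJ. Check its selectivity in your species against the traced axons.
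5. Add reporters if you can characterize them in your animal. In *P. pacificus*, *Ppa-odr-7* marks ADF and AWC, and *Ppa-odr-3* marks ASK and the putative AWA. Orthologous promoters may label other cells in yours.
6. Examine the endings last. The anterior cell in *P. pacificus* has two cilia on a bulbous base, which is the main reason for calling it ADF. Cilium number alone is weak evidence, since ADL has one there and two in *C. elegans*. Disregard sheath entry order and channel position, which can vary between sides.

Label the reference image with putative names and the evidence for each. Where axons cannot be followed and markers are lacking, keep the numbers. An anatomical match does not establish shared function.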